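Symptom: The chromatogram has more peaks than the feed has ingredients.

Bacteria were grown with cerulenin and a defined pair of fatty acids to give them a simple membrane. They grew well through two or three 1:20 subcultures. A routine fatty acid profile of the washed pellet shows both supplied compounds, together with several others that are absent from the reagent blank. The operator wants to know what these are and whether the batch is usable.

Such profiles commonly arise when cells are collected before their native fatty acids have cleared. Confirm this by comparing the extra peaks with those of untreated cells. Dilution predicts only 0.25% carryover after two subcultures, but ignores anything made since inoculation. Residual synthesis during adaptation is a plausible, unproven reason for slower clearance.

To correct the problem, keep subculturing at 1:20 whenever the OD600 reaches 0.8–1.0, and examine methyl esters by GC/MS every time. Accept the culture only when native peaks are undetectable or within your tolerance, then profile the final harvest as well. Allow five to eight subcultures for Bacillus subtilis. This guidance has a narrow basis, so rely on your own profiles.

Alongside each subculture, incubate cells with cerulenin and no fatty acids. If they grow, or the extra peaks stop shrinking, titrate fresh inhibitor starting near 50 µg/mL. A control that stays clear cannot rule out slight synthesis.

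For earlier batches that were never profiled, give the subculture count and state that native content is unknown.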